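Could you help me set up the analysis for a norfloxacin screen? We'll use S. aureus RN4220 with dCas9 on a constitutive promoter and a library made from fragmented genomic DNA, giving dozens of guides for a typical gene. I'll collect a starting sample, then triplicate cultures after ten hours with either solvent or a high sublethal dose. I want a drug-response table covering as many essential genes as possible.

Your coverage will depend on keeping the weak guides. Expect many strong coding-strand guides against ribosomal genes to be lost from solvent and drug cultures alike, leaving holes in a standard table. Template-strand guides repress only partly, so they stay measurable.

First, assign every guide a strand and line up its starting, solvent and drug counts. Compute normalized log2(drug/solvent) per replicate and center it on the intergenic guides. Keep template-strand guides out of that null, as they can respond.

Next, fill the table from coding-strand guides. Wherever an essential gene has these below 10 reads in both arms, put its template-strand score in a separate column headed "partial knockdown." Enter flat results there as inconclusive.

Many ribosomal genes score positive this way under several bactericidal antibiotics, but read the sign for each gene from your norfloxacin data. Gains that follow a guide's cost in solvent could come from unequal doublings or from real protection.

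Finally, clone one or two positive guides and compare those strains with a non-targeting strain by colony counts, with and without norfloxacin.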